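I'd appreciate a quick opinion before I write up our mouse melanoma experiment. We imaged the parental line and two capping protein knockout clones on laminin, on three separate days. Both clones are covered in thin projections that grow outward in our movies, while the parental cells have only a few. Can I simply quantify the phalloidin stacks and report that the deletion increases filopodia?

Yes, go ahead with the stacks you have. Testing less adhesive surfaces matters when strong attachment might be hiding filopodia, as happens with knockout fibroblasts on fibronectin. Your cells already display abundant, growing filopodia, so their coating has not concealed the response.

Score number per cell and edge-to-tip length on coded projections. Average by line for each day, then report each clone's difference from the parental line with its uncertainty, treating days as replicates. If the counts bear out your impression, state that the deletion increases filopodia in these melanoma cells on laminin.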